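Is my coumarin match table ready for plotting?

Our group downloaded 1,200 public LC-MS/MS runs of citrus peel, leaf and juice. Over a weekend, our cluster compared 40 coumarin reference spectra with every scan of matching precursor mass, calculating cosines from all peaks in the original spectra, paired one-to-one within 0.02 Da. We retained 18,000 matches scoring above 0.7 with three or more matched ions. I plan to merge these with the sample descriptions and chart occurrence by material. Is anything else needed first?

Accepted answer: Yes, it is ready, and you can use the scores as they stand. A separate rescoring pass is needed when hits come from a fast indexed tool such as FASST. Those tools compare simplified spectra, probably losing peaks that would count against a match, and can overcount badly. Your cluster used all the peaks in the original spectra, so unmatched signals have already lowered your cosines. Fetching the scans and scoring them again would change nothing.

Carry on with the ordinary analysis:

1. View some mirror plots close to 0.7 to see whether the cutoff suits your compounds. If a reference has only two useful ions, assess its candidates manually, because your three-ion rule will have excluded them.

2. Find out how distinctive the references are by querying established libraries with your existing settings, leaving out putative records. Separate matches to the same compound or an equivalent ion from matches to isomers or other structures. State what proportion of your hits belongs to references in the second group. Libraries are incomplete, so this is a floor on ambiguity and should not be called a false discovery rate.

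3. Merge the table with the sample descriptions by dataset and file name.

4. Choose a counting unit and put it in the caption. For occurrence, I would collapse repeated scans to one detection per compound per sample, then divide by the number of peel, leaf or juice samples searched.

5. Draw the chart, and then split it by instrument type. Runs from instruments resembling yours may match more readily, which could look like a difference between materials.

When writing up, call the annotations putative, and remember that a coumarin can be missed if its spectrum is weak or mixed. If a conclusion rests on one compound, check it by running an extract alongside the authentic standard under the same conditions.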